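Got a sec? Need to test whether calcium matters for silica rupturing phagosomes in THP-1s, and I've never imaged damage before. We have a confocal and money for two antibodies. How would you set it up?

I'd count galectin-3 recruitment to silica phagosomes, with and without calcium chelation. Buy mouse anti-galectin-3 to mark rupture and rabbit anti-LAMP1 to outline the compartment, both validated for human immunofluorescence. If you can't borrow secondaries, buy them directly conjugated. Silica shows up in confocal reflection mode for free.

Don't substitute galectin-8. Its recruitment to damaged phagosomes can itself need local calcium, so BAPTA-AM could erase the signal while rupture continues. That isn't established for silica, but galectin-3 is the safer choice under chelation.

Differentiate the THP-1s on glass with 50 ng/mL PMA for 48 hours, then rest them for a day. Pilot sonicated crystalline silica at 25, 50 and 100 µg/mL for 1, 2 and 4 hours, spinning it briefly onto the cells to synchronise uptake. Pick the earliest clear, submaximal response. Include untreated cells and 1 mM LLOMe for 30 minutes as your positive control.

Then compare DMSO, 10 µM BAPTA-AM (loaded for 30 minutes) to buffer intracellular calcium, and 2 mM EGTA in pH-adjusted RPMI to remove extracellular calcium, each with and without silica. Keep EGTA exposure short, since cells may lift.

Fix in 4% paraformaldehyde for 15 minutes, block in 3% BSA with 0.1% saponin, and keep saponin in the antibody steps. Add DAPI and take z-stacks at 63x with fixed settings. Look for galectin rings or patches around particles, scoring about 100 cells per condition, blinded, in three independent experiments.

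The main trap is that chelation can reduce uptake, which looks like protection. Report the fraction of internalised particles that are galectin-positive alongside particles per cell, and try adding chelator after a 30-minute uptake pulse. Calcium also supports membrane repair, so chelation could increase damage. Galectin-3 favours extensive damage, so use release of preloaded fluorescent dextran to confirm protection or look for smaller leaks.

BAPTA-AM has calcium-independent effects, so check any result with equimolar EGTA-AM or a low-affinity BAPTA analogue. EGTA-AM buffers more slowly, so a BAPTA-only effect can also mean a fast, local calcium signal. If cells die before you can score them, skip any LPS priming and add the caspase-1 inhibitor VX-765 at about 20 µM.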